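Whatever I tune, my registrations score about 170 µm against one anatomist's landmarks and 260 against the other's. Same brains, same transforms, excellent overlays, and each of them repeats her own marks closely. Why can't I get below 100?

Most likely your anatomists place the same named landmarks in consistently different spots. Your scores include their error, which can exceed the registration's own. Each can be highly repeatable while choosing the wrong spot or section, and no transform can satisfy both. If those scores are mean distances to the same atlas targets, their marks must differ by at least 90 µm on average.

1. Compare their marks directly, without registration, plotting the offset for each landmark. A consistent direction suggests different definitions, such as the edge versus the centre of a tract. The same offset across all landmarks suggests a coordinate or export mismatch.

2. Reslice the atlas obliquely and warp the slices, saving the transforms. Have both mark this stack blind, choosing sections themselves, and register it with unchanged settings. Score each anatomist and the algorithm against the known mapping. If their errors approach 170 and 260 µm, your scores probably reflect mostly marking. The algorithm's figure will be optimistic, since the anatomy is the atlas's own.

3. Have them review the worst landmarks together, with the atlas open and your results hidden. Agree illustrated definitions, drop ambiguous points, then re-mark and rescore the existing transforms. Check the atlas targets too, since those may reflect a third person's convention.

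4. If the error stays well above their simulated errors, look at where it remains. Shared residuals suggest ambiguous anatomy or real misregistration, often along the anteroposterior axis or inside uniform regions, where overlays reveal little.

Pause tuning until then, or you risk fitting one person's habits. If re-marking isn't possible, report both scores as combined annotator and algorithm error, alongside the distance between anatomists. Should that distance be well above 100 µm, these landmarks can't establish the accuracy you're aiming for.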